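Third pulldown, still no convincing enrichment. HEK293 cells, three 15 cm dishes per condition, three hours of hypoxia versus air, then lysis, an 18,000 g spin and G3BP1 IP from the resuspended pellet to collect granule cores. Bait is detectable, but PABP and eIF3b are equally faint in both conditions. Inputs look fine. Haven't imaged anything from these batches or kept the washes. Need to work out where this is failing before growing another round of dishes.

My best bet is that your hypoxia treatment isn't inducing many granules. Image before scaling up again.

1. Test induction on coverslips with air, your hypoxia treatment and 0.5 mM arsenite for an hour, staining for G3BP1 and PABP or eIF3b. Match your dishes' density and medium depth, and fix without reoxygenation. Many DMEM formulations contain sodium pyruvate, which can prevent hypoxic granules, though this is uncertain in HEK293. If yours does, switch extra air and hypoxia coverslips to pyruvate-free DMEM an hour beforehand, with and without 1 mM restored. If only arsenite works, try pre-equilibrated medium, lower oxygen or longer exposure.

2. Check for disassembly during harvest by putting another hypoxic coverslip through your usual handling delay before fixing. If foci vanish, harvest inside the chamber and snap-freeze the cells.

3. If granules survive, test recovery with one arsenite dish and one untreated dish. Clear at 1,000 g for 5 minutes, then pellet at 18,000 g for 20 minutes. Blot both pellets, supernatant, unbound material, washes and eluate. Partners lost with the debris suggest incomplete lysis, so add needle passes. Loss into washes calls for gentler washing and fresh RNase inhibitor. Mostly unbound G3BP1 calls for more or different antibody.

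If partners still wash away, try 0.1 to 0.3% formaldehyde for 10 minutes before lysis, quenched with glycine, with an IgG control alongside.

Only a minority of G3BP1 sits in granules, so detectable bait may just be soluble carryover. Wash the 18,000 g pellet once before the IP to reduce that.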